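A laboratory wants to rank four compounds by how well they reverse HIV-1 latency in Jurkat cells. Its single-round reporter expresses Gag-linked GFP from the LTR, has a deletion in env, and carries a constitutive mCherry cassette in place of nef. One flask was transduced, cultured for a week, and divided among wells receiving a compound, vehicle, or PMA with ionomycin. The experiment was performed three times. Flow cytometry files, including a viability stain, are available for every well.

Silent cells can be a product of the reporter itself. A constitutive cassette between the tat/rev coding exons can deplete Tat and Rev, inflating latency and hiding drug responses. Here, however, the cassette replaces nef, downstream of both second exons. The active fraction also rises with inoculum, but wells drawn from one flask share the same infection. The usual comparison with vehicle is therefore appropriate.

1. Gate on live single cells, and set the color thresholds with untransduced and single-color controls.
2. For each well, calculate the active fraction, A, as double-positive cells divided by all mCherry-positive cells.
3. Average the technical replicates within each experiment.
4. Express each response as the share of the silent population that became active: (A in treated wells − A in vehicle wells) / (1 − A in vehicle wells). Always use the vehicle from the same experiment, which accounts for cells that would have become active without treatment.
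5. Confirm that PMA with ionomycin produced a clear increase. Laboratories report mixed results on how much cassette position matters, and this routine control lets you check that your own reporter responds to ordinary stimulation.
6. Inspect viability and the percentage of mCherry-positive cells. Flag any compound that changes either substantially, since selective death or altered marker expression can shift the fraction without reactivating anything.
7. Rank the compounds by mean response, showing all three experimental values. To test them against vehicle, analyze the active fractions with experiment as a blocking factor and apply Dunnett's correction. The sample size is three, however many cells were acquired.

No change of construct or adjustment for inoculum is needed. Report the ranking as applying to Jurkat cells at the concentrations and exposure time used, and take the leading compounds forward to primary cells.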